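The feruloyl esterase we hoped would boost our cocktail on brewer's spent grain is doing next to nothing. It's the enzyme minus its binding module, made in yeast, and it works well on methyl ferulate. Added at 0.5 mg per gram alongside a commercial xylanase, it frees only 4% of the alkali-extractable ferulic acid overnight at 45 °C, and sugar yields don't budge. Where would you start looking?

I'd look first at whether the xylanase is supplying fragments your esterase can use. Many feruloyl esterases work mainly on short, soluble feruloylated oligosaccharides, and the heavily substituted arabinoxylan in spent grain resists digestion. Activity on methyl ferulate shows only that the catalytic machinery works.

The quickest test is to digest the grain with xylanase alone, spin it down, and measure free and alkali-releasable ferulic acid in the liquid by HPLC. Then give that liquid fresh esterase for a few hours, with a parallel sample spiked with methyl ferulate.

If little esterified ferulate has dissolved, access is the problem. Try a GH10 xylanase, which cuts closer to substitutions than GH11, plus an arabinofuranosidase. Finer milling or a mild hot-water pretreatment should also help, but avoid alkali, which strips the esters itself.

If plenty has dissolved and the esterase cleaves only the spike, suspect specificity, since these enzymes differ considerably on arabinose-linked ferulate. Try one known to work on cereals, such as Aspergillus niger FaeA, which also makes a useful positive control.

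If even the spike survives, check the slurry pH and test for inhibition by diluting the liquid. About pH 5 to 6 suits many fungal esterases. Also measure activity after a night at 45 °C with the xylanase, because heat or proteases in the commercial preparation could be destroying it. If it fades, try 37 °C or another xylanase.

The missing module becomes the main suspect if the enzyme is stable and clears soluble esters, yet improving xylan digestion still leaves most ferulate on the solids. That is when I'd compare full-length at equal molar loading. If your construct kept a long glycosylated linker, that tail might itself hinder it on solids. This varies between enzymes, so check by including a version cut a few residues outside the catalytic fold. Your dose is reasonable, though one tube at ten times as much is a cheap check.

Even good ferulate release may not raise sugar yields, because many esterases barely touch the diferulate crosslinks. If FaeA frees ferulate and sugars still stay flat, put your effort into pretreatment and the other cocktail components.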